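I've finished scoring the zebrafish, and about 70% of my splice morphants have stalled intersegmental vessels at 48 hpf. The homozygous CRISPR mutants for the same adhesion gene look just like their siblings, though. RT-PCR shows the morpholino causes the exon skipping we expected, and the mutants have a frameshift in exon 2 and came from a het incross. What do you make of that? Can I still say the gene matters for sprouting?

Not yet. A morpholino off-target effect is the leading explanation, since stalled intersegmental vessels are a common artifact and exon skipping doesn't establish specificity. Alternatively, decay of the mutant transcript may upregulate compensating relatives, or your allele may retain function through a downstream start codon or altered splicing. Maternal contribution fits poorly, because splice morpholinos also spare mature maternal mRNA.

The quickest test is to inject a het incross with the lowest effective dose, score blind, and genotype afterward, aiming for at least 20 homozygotes across three clutches. If the mutants resist the morpholino while their siblings stall, compensation is likely. If they stall too, it is off-target, provided the allele is null. Check that by sequencing mutant cDNA and blotting with a C-terminal antibody if one exists.

Alongside this, run qPCR for the gene and its closest paralogs in mutants, and for p53 targets such as cdkn1a in morphants. Score stage-matched embryos at 28 to 32 hpf too, as mutants could have an early delay that recovers by 48.

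If compensation looks plausible or the allele is leaky, delete the promoter or whole locus. A vessel defect there, rescued by endothelial expression, would support your claim. For now, report that the morphant phenotype was not reproduced in the mutant.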